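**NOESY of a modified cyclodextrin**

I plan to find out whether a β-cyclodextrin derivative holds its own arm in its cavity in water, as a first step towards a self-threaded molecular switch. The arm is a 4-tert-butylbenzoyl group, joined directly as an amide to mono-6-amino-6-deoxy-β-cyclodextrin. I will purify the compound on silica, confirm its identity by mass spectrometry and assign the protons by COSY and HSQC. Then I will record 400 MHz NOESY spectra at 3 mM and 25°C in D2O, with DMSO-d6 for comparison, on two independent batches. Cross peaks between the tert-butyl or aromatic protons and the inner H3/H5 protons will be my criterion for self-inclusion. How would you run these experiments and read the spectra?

Your arm could equally enter a neighbour's cavity, giving the same cross peaks. A direct amide is short and rigid, so folding inward is difficult, while tert-butylphenyl groups bind β-cyclodextrin at roughly 10⁴ M⁻¹. At 3 mM, most molecules should therefore associate. DMSO weakens both kinds of inclusion, so it cannot distinguish them.

Use ROESY with about 200 ms mixing, since NOEs approach zero at this size and field. Follow proton shifts down to roughly 20 µM, and compare diffusion with native β-cyclodextrin. Self-inclusion predicts constant shifts and monomer-like diffusion, whereas oligomers dissociate on dilution.

Expect H3/H5 cross peaks, but read them as probably intermolecular unless inclusion persists in the monomer.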